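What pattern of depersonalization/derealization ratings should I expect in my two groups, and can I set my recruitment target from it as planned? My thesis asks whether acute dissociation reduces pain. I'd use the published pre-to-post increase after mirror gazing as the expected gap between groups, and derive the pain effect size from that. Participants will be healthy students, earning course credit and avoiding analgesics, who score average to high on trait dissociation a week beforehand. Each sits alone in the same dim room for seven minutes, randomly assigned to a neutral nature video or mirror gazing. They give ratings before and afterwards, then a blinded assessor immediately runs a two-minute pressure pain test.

The published increase is a change within people who gazed into a mirror, while the thesis needs a difference between groups. Those are interchangeable only if the video group stays flat. Yet that group also sits alone in dim light for seven minutes, looking steadily at something undemanding, and consists of students with average to high trait dissociation. Such conditions could themselves produce detachment or a sense of unreality. A video can be emotionally neutral without being neutral for dissociation, and being asked about odd experiences beforehand may prompt both groups to notice them.

So I would expect ratings to rise in both groups, probably more with the mirror. The advantage may be clearer for strangeness of one's own face than for general dreaminess, and a combined score could dilute it. Trait selection might strengthen the mirror response, but could strengthen the video response too, so I cannot count on it to restore the gap.

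The consequence for recruitment is large. If the video produced half the mirror's increase, and the pain effect scaled with the dissociation gap, the study would need about four times the planned sample. A null pain result could then simply reflect two similarly dissociated groups.

Other sources of variation trouble me less. Randomization handles individual differences in pain sensitivity, analgesics are excluded, and the assessor is blinded. Induced dissociation fades, but an immediate two-minute test is about as well timed as it could be.

I would not set the target from the published increase. First pilot both conditions in the actual room, with perhaps twenty eligible students each, and estimate the difference in final ratings adjusted for baseline. That estimate will be rough, so if the groups separate clearly, derive the pain effect and recruitment target from a value toward the lower end of its interval. If they separate too little for a feasible sample, replace the video with a more engaging, grounding task and establish separation before recruiting.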